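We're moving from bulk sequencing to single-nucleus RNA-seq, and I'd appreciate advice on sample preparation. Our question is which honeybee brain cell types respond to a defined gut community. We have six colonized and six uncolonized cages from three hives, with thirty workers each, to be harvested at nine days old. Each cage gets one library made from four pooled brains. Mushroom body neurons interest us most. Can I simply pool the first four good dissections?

Freeze the brains individually and pool only after typing their owners. Dark-caged workers of identical age separate into nurse-like and forager-like states by day 8. Expect up to roughly tenfold more genes to track state than microbiota, particularly around the mushroom bodies. A pool that happens to hold three forager-like brains could resemble a cell-specific response.

Take about twelve random bees per cage, plus nurses and pollen foragers from the hives. Record body weight, gut weight and a blind hypopharyngeal gland score. Run GC–MS on ten-minute hexane extracts of unwashed, gutted abdomens, spreading treatments across runs. Cluster the hydrocarbon proportions by Ward's method on Euclidean distances. Bees grouping with hive foragers should be lighter and have smaller glands.

Fit state ~ treatment as a binomial model with random effects for cage within hive. If no shift appears, give every pool the same composition, using only the commoner state if necessary. If one appears, pool randomly and record each pool's forager-like fraction, reporting results with and without that covariate. The benefit of matching is reasoned rather than demonstrated.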